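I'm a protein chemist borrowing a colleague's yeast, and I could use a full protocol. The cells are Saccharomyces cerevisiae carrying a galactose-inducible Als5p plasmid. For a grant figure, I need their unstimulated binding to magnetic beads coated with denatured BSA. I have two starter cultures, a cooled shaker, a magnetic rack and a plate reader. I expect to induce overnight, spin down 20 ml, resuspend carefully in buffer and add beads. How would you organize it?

The most important change is to leave out the spin. With Als5p-displaying S. cerevisiae, one round of pelleting and gentle resuspension gives about 1.7 times the initial adhesion and aggregation of untouched cells. This happens even if you return them to the same medium, so your figure would overstate unstimulated binding. Buffer the culture itself and run the assay in it.

1. Make selective synthetic medium with the supplements your strain requires, 2% galactose and 50 mM MOPS at pH 5.5. The galactose induces Als5p, and the buffered medium replaces your separate assay buffer.
2. Inoculate one flask from each starter and grow both to an OD of at least 1.0.
3. Count a separate sample from each flask to work out the bead dose. Accommodate differences in density by changing the number of beads.
4. Gently pipette three 1 ml aliquots from each flask into assay tubes. Do not vortex them, since that also increases adhesion.
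5. Add one coated bead per ten cells.
6. Shake for 10 minutes at 170 rpm and 24°C. Stagger the starts if necessary so that every tube gets the same time.
7. Collect the beads on the magnetic rack, remove the liquid, and wash once with 500 µl TE buffer to clear unbound cells.
8. Add 300 µl of 1 M NaOH and shake gently for 20 minutes to release the bound cells.
9. Remove the beads with the magnet, transfer 200 µl to a plate, and read the OD600.

Average the three readings for each culture and show both culture means in the grant figure. Label them as baseline adhesion of never-centrifuged cells, measured for ten minutes in buffered growth medium.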